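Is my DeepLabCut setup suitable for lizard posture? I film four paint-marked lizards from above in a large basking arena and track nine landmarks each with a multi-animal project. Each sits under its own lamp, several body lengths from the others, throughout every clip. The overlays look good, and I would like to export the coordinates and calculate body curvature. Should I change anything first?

A hasty export would underrepresent moments of contact if your lizards piled together, because multi-animal mode drops points and swaps identities when bodies overlap. That is when a single-animal project with separately named parts for each marked individual can help.

Yours stay several body lengths apart, so that problem does not arise, and you should keep your project. Do the routine check by hand-labeling some unseen frames and counting how many of those points were recovered correctly. If the accuracy suits your curvature measurement, go ahead and export.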